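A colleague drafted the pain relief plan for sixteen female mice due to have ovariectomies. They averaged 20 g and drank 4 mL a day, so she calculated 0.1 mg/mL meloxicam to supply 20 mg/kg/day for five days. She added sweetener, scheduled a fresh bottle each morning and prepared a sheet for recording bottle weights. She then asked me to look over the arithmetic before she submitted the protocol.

Multiplying dose by weight and dividing by intake is the standard calculation, but it fixes only how much drug arrives per day. Her mice will take most of it overnight. With meloxicam's half-life of about 2.3 hours, the share left after twelve hours without drinking is 0.5^(12 ÷ 2.3), or 3%. Afternoon levels will probably be below the estimated therapeutic range, although whether pain returns then is unproven.

My stronger objection is safety. This dose over five days can damage the stomach and intestine, and females are particularly prone to weight loss and serious illness, including peritonitis. A stronger solution would add to that risk.

I advised her to withdraw the regimen and ask our veterinarian about carprofen in water, with separate cover for surgery and early recovery. She should confirm that it relieves ovariectomy pain. If the replacement regimen is untested, she should measure plasma at lights-on and lights-off, early and late in the course, and obtain stomach and small-intestine histology. Normal nests would not establish safety.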